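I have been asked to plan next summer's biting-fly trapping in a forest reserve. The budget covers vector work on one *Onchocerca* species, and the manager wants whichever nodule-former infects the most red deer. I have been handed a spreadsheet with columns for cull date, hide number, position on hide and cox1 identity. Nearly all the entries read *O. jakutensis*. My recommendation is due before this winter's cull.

"Position on hide" is the only location column, so apparently nobody searched the carcasses. That is where *O. flexuosa* usually ends up after skinning, in the back-muscle fascia, while *O. jakutensis* peels away with the skin. I could get this spreadsheet even if *O. flexuosa* were the commoner worm, and spend the summer on the wrong target.

I will recommend deferring the choice. This winter I need matched hides and untrimmed carcasses, taken regardless of visible lumps. I will search both, identify their worms, and rank the species by the proportion of deer infected.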